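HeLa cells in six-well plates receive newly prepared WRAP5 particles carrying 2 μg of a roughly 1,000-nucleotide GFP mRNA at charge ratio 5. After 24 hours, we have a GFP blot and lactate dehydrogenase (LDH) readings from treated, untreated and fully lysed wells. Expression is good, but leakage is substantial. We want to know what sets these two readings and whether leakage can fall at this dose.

LDH escapes through damaged membranes. Subtracting background and scaling to complete lysis gives percent toxicity = 100 × (treated − untreated) ÷ (fully lysed − untreated).

Each microgram of mRNA carries about 3 nmol of negative charge, so the well receives 3 × 2 × 5 ÷ 5 = 6 nmol of the five-charge peptide, assuming no losses. That recipe fixes only a sum:

Total peptide = particle-bound peptide + free peptide + peptide on the tube.

Bound peptide delivers mRNA, while free peptide probably causes most leakage. If free peptide gradually joins particles or sticks to plastic, damage can fall while delivery persists. Time since mixing is then a formulation variable, and always mixing fresh hides it. These routes are untested, and the evidence for gentler aged particles is limited.

It follows that you should store assembled particles at 4 °C for about a month, then compare them with fresh ones on a shared plate and blot. Choose the aged batch if leakage drops and GFP stays adequate. If both collapse, suspect that the particles themselves were lost.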